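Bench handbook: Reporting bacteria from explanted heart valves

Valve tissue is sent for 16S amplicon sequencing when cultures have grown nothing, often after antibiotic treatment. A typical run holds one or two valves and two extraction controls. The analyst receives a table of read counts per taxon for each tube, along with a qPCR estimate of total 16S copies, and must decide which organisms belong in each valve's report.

These tables combine tissue DNA with reagent DNA. Plentiful contaminants often reach every tube, while those near or below one copy per reaction arrive by chance. Subtracting the controls therefore leaves many behind.

1. Divide controls before PCR and confirm that they share a dominant contaminant. Dividing afterward conceals the randomness.
2. Discard clusters under 50 reads to reduce noise.
3. List each control's five leading contaminants. Whichever is most abundant in a valve sets C, its read share in that valve. This gauges the specimen's own background.
4. Report taxa exceeding C, even if controls contain traces, because chance arrivals seldom climb so high.
5. Label taxa between 0.2 × C and C "likely", provided every control lacks them. Stray contaminants occasionally reach this band.
6. Omit everything lower, however clean the controls, since it is inseparable from background.
7. Without a consistent C, accept taxa only if qPCR shows substantial load. Otherwise, require recurrence across replicate PCRs, unexplained by controls.

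The factor 0.2 has limited validation, so check it against a diluted, staggered mock community for each reagent lot.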